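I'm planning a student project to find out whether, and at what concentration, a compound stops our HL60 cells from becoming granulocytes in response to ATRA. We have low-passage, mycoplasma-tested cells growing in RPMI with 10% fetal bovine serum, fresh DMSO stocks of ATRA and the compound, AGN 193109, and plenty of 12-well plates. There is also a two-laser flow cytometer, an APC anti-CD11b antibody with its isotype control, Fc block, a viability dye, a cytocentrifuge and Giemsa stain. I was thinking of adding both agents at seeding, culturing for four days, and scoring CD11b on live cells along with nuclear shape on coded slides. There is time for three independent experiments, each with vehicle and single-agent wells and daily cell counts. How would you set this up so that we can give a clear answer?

Your readouts suit the question, but the answer could depend heavily on the ATRA dose. The customary 1 µM is hundreds of times the concentration needed to bind its receptors. Serum binding narrows that margin, but a competitive inhibitor could still look inactive until it became toxic. At 100 nM it could need up to tenfold less compound, and your cells will probably still respond clearly, although HL60 stocks vary.

Crowding is also close enough to matter. Four days allows three or four doublings, so 200,000 cells per ml could reach two or three million. Wells where differentiation is blocked would keep growing and exhaust their medium, making a real block look toxic. Starting at 50,000 keeps them below about a million, with ample cells in 2 ml for flow and slides.

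DMSO induces differentiation at around 1%, so a matched 0.2% should be harmless. Fc block and live gating deal with most false staining, and your daily counts should expose selective killing. Nuclei may be only indented by day four, so indented, banded and segmented forms should all count as maturing.

I would seed at 50,000 per ml and run one preliminary ATRA titration from 10 nM to 1 µM, choosing the lowest dose that gives a clear majority of CD11b-positive cells. Then run your three experiments with about seven threefold dilutions of compound, each with and without ATRA, alongside vehicle, ATRA alone and ATRA plus a tenfold excess of AGN 193109. Fit an IC50 for each experiment and report it with the ATRA dose. You can call it a block where CD11b and nuclear maturation both fall towards vehicle levels while viability and live counts remain at least as high as with ATRA alone.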